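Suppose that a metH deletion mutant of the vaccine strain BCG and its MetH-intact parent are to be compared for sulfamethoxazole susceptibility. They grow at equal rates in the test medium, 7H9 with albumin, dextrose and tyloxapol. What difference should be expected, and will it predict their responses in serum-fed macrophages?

Unequal growth often confounds mutant comparisons, but these strains keep pace with each other.

More troubling is that a component is being judged where nothing calls on it. Its loss will seem harmless for as long as another protection holds. Similarly, HeLa cells mostly survive an endosomal RNA alarm until a second sensor stops them from replenishing a death inhibitor.

Here the protection is MetE, the alternative methionine synthase. Expect similar inhibitory concentrations in this broth, inviting the possibly false conclusion that MetH is irrelevant.

In MetH-defective Mycobacterium tuberculosis, vitamin B12 represses MetE, trapping folate and greatly strengthening sulfonamides. Host cells appear to furnish B12, whereas 7H9 has none. Whether BCG behaves likewise must be checked. Test both strains without B12, with B12 titrated upward from 1 µM, and with B12 plus 1 mM methionine, confirming drug-free growth each time. If only the mutant is sensitized, verify the difference with macrophage colony counts at 0 and 72 hours.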